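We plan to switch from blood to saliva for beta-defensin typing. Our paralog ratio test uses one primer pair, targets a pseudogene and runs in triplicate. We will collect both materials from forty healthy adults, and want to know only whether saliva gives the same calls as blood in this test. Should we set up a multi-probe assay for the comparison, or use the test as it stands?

Use of a single recognition site is worth pausing over, since whatever fails to match it is left out of the total. In a ratio test, an inherited variant under a primer can silence one pseudogene copy, so that four reads convincingly as three. That is why an unconfirmed call means “3 detected, 4 not excluded”.

Some of your volunteers may well carry such a copy. But you are comparing each person with themselves, and the variant will be in both tubes. It can neither create a disagreement between saliva and blood nor conceal one.

Use your existing test, since its performance is what you are asking about. Run each pair on the same plate with your usual calibrators, and compare the integer calls and replicate scatter.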